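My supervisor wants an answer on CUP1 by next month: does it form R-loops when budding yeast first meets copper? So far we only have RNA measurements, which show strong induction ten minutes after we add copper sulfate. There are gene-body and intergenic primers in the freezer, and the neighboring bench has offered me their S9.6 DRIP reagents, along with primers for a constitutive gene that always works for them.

The ten-minute induction is what decides my assay. With DRIP, any hybrid has to get through DNA purification and digestion unfixed, and those at a just-activated gene may be too unstable. I could get a beautiful constitutive control and a false negative at CUP1 from the same tube.

So I'll do R-ChIP and catch FLAG-tagged RNase H1 where it sits in the cell. That takes four cultures: tet-off construct and empty vector, each with and without copper, all taken off doxycycline 16 hours ahead. Formaldehyde goes straight into the flasks at 1% for 10 minutes, before any spin. Then I'll quench, bead-beat, sonicate, set aside 2% and pull down with anti-FLAG. After washing, reversing crosslinks and qPCR, percent input is about 2 × 2^(Ct_input − Ct_IP).

I'll believe a copper-dependent increase only if it beats the intergenic amplicon and the copper-treated empty vector, because busy genes show up nonspecifically in ChIP. Even then I'm measuring an enzyme's presence, and that enzyme can erase some hybrids. The case for this approach is narrow and comes from heat shock, so I'll borrow those reagents and compare for myself.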